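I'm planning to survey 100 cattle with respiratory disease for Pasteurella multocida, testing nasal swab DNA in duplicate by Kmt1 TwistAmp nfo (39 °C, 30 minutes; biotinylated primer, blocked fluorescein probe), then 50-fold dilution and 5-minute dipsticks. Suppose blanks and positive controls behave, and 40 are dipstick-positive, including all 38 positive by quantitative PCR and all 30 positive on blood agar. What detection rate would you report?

I'd report 40% (95% confidence interval roughly 31–50%), alongside 38% by quantitative PCR and 30% by culture. Could amplification at 39 °C be making off-target products that carry both labels? The blocked probe has to pair with its target and be cut by Nfo before it can extend, which limits that. More tellingly, 60 of your 62 PCR-negative samples stayed negative, despite containing clinical DNA. That leaves just two extra positives, which could be low-copy samples or artefacts. Even if both were false, you'd only drop to 38%, well within the sampling uncertainty. Culture finding fewer is expected, since it needs live organisms that aren't overgrown. So 40 of 100 stands.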